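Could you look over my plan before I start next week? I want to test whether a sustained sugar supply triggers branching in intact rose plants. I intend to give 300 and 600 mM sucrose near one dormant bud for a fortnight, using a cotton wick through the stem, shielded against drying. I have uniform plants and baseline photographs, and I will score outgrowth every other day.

Keep both concentrations, but deliver them through a leaf. Sugar this strong can crystallize on shielded wicks, so poor delivery could pass for a lack of effect.

At the bud's node, trim the leaf to its two lowest leaflets. Immediately stand the cut rachis, its central stalk, in 1.5 mL of solution, and replenish it to maintain immersion. Recut by 0.5 cm after seven days and resubmerge promptly. Treat osmotically matched mannitol controls identically. Because uptake in week two is not established, track tube weights against an evaporation blank.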